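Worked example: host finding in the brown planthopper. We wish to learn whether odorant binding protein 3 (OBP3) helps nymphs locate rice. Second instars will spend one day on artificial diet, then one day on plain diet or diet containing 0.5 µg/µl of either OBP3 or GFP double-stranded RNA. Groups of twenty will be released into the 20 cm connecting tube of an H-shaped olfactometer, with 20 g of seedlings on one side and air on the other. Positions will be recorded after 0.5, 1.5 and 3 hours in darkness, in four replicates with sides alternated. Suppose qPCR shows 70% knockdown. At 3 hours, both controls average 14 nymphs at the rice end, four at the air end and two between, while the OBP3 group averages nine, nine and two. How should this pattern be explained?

Start with the controls. Of the 18 nymphs that reached an end, 14 chose rice, or about 78%. The GFP and plain diet groups agree, so eating double-stranded RNA does not itself disturb the response. After OBP3 knockdown, nine of 18 chose rice, the 50% expected by chance.

Could the knockdown simply have left the nymphs too weak to reach the seedlings? If so, the nymphs missing from the rice end should have accumulated near the release point. Yet only two remain between the ends in every group, and the five lost from the rice end appear at the air end, an equally long walk. The nymphs still make the journey, so weakness does not explain the difference. Darkness removes visual cues, and alternating the sides cancels any bias in the apparatus.

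The pattern is therefore best explained by a loss of orientation to rice odour. Nymphs need normal OBP3 expression to locate rice by smell in this assay, and a 70% knockdown removes their measurable preference.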